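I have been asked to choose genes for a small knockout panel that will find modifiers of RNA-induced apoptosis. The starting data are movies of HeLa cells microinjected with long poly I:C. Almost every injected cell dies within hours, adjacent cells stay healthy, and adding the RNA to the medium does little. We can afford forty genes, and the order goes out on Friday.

The obvious panel would cover only cytosolic sensing. But healthy neighbours tell me nothing about endosomes inside injected cells. Endosomal TRIF signalling barely kills until PKR halts translation and depletes cFLIP, the caspase-8 inhibitor, so I could omit an entire branch.

Before ordering, I will inject wild-type, PKR-null, TRIF-null and double-null cells, tracking them from 3 to 24 hours. I expect partial protection without TRIF and full protection without both. I will also block endosomal acidification, and try external poly I:C and selective PKR activation separately and together. If they cooperate, both branches go in.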